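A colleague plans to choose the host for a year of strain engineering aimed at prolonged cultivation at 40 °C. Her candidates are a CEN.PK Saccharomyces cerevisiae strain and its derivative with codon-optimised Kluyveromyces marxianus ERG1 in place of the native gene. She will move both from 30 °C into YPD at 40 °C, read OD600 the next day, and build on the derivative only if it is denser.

This plan would probably discard the better host. Under these conditions, the ERG1 replacement shows no detectable gain in 24-hour density until the third daily passage, after which it stays ahead through the seventh.

She should start five cultures per strain, each from its own colony, at OD600 0.1 and 40 °C. Every 24 hours, she should read them and dilute back to 0.1 in fresh YPD, comparing strains with a two-sided Welch's t-test. She should choose the host after about seven passages, when growth has stabilised.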